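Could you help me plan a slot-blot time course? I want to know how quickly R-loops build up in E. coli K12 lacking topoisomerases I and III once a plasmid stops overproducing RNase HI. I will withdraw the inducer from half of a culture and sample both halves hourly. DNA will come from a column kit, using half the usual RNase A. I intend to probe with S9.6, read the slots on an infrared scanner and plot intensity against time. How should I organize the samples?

Organize them as pairs of digests, because raw slot intensity cannot give you a hybrid time course. S9.6 also binds double-stranded or folded RNA, which can survive a reduced RNase A step and come through the kit. Dot-blot experience shows that this background is especially strong in your mutant when RNase HI is not overproduced. A slot manifold and scanner read the same antibody, so a rising curve could represent hybrids, RNA or both. The induced culture cannot settle the matter, since it has less of both.

I recommend the following conditions, though they have not been tested against other recipes.

1. Extract all time points from both cultures in the same way, and measure the DNA concentrations.
2. Put two 300 ng aliquots of every preparation into RNase III buffer.
3. Add 2 U of RNase III to each tube. This is the essential addition, because it digests the interfering RNA.
4. Add 0.8 μg of RNase HI to one tube of each pair.
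5. Set up a known hybrid and a double-stranded RNA, each with and without RNase HI alone. The enzyme must erase the hybrid and spare the RNA.
6. Incubate for 3 hours at 37°C.
7. Extract with phenol/chloroform, precipitate with ethanol and load equal amounts on one membrane, with partners in neighboring slots.
8. Probe with S9.6 and scan within the linear range.
9. At each time point, subtract the slot given both enzymes from the slot given RNase III alone. Anything that survives both enzymes stays out of the count.

Do not skip the early or induced samples, since every point must represent the same quantity. The mutant does retain real hybrid signal after RNase III, and RNase HI overproduction lowers it, so you have something to measure. Plot the paired differences against time and take the rate of accumulation from that curve.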